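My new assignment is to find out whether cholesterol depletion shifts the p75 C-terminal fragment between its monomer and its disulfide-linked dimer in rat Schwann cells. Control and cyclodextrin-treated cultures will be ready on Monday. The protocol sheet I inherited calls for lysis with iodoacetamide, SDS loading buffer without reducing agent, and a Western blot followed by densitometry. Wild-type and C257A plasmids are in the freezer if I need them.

What catches my eye is the loading buffer with no reducing agent. It is meant to protect the disulfide, but this fragment can run as a heavy smear with little monomer under those conditions, probably because it gets trapped in large aggregates. I would be dividing by an undercounted monomer, and I cannot rely on iodoacetamide to prevent that. The Cys257 bond in the transmembrane segment tolerates enough β-mercaptoethanol to clean up the lane, so I am revising the sheet.

1. I will keep lysis cold, with protease inhibitors and 10 mM iodoacetamide to limit disulfides forming in the tube.
2. I will put 1% β-mercaptoethanol, roughly 140 mM, in the loading buffer for both conditions. This is the essential change, and it is a fifth of the standard dose. I will not swap in equimolar DTT, since just 20 mM can reduce purified dimers.
3. Before the real comparison, I will split one lysate among 0%, 1% and 5%, leaving blank wells so reductant cannot creep across. The 1% value rests on one lab's practice, and aggregation is an unproven explanation. I want less smear, a distinct monomer and a surviving dimer. I will decrease the dose if the dimer goes, or nudge it up if the smear stays.
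4. Every tube will get the same heating and time in buffer, since both affect partial reduction.
5. I will probe for the intracellular domain, expecting bands around 25–30 kDa and 50 kDa. The upper one must disappear on full reduction. In transfected cells lacking their own p75, it should appear with wild type but not C257A.
6. If the dimer is faint, 10 µM compound E for 16 hours will accumulate it as a positive control. Blocking γ-secretase alters the biology, so that dish stays out of the comparison.
7. I will present ratios only as differences between matched preparations, with the reductant percentage in the legend.

Noncovalent oligomers would need a separate experiment, such as BS3 cross-linking on intact cells.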